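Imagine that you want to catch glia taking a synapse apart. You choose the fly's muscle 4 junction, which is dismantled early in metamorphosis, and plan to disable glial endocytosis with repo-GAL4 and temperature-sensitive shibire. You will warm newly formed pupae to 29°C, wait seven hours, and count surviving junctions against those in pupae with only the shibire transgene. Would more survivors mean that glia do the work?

Notice that only one group carries repo-GAL4. At this temperature and age, that driver leaves half or more of the junctions standing all by itself, while your transgene-only pupae look nearly normal. We don't know why, but it can account for most of your apparent effect.

So on day one, you also cross the driver to the same background strain as your other control. Raise, warm and blindly score all three groups together. Show us both controls, and claim for shibire only what rises above the driver alone.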